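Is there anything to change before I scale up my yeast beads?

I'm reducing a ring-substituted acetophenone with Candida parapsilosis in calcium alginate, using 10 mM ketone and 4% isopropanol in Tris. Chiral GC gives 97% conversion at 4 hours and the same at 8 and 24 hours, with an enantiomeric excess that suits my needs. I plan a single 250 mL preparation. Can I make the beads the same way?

A ketone that plateaus within hours ends up at nearly the same conversion whether the alginate was set with calcium or with zinc. The choice between them becomes important for slow substrates, where plenty of ketone remains after a day. For a one-off reduction of that kind with this yeast and isopropanol, fresh zinc beads would be the first thing to try, since they can push the reaction appreciably further.

Your reaction is essentially over at four hours. There is no shortfall in catalytic activity for another ion to make up, so yes, keep your calcium beads.

Use the same bath, curing time and washes, and keep the bead diameter and bead mass per mL unchanged. For 250 mL you need 2.5 mmol ketone and 10 mL isopropanol. Hold the temperature at its present value and pick a flask that lets the beads move freely. Take a sample at four hours, work up once conversion has levelled off, and confirm the enantiomeric excess of the isolated alcohol.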